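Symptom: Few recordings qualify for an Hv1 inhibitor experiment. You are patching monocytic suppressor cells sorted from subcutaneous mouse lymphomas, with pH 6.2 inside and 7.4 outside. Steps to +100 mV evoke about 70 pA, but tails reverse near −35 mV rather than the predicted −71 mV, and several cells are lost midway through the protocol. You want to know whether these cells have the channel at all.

They may well have it. Leak shifts the reversal of tiny tails toward zero, so stop excluding cells on that basis. Long steps may be costing you cells too. Switch to two-second ramps from −60 to +150 mV, every 10–15 seconds. Fit each sweep's linear segment from −60 to −30 mV, subtract the extrapolated line and measure near +145 mV. Look for reversible shrinkage and a rising threshold at bath pH 6.4, 6.2 and 5.7. After testing your inhibitor, add 200 µM ClGBI and expect about a quarter of the current to remain. Blocker sensitivity alone does not prove identity.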